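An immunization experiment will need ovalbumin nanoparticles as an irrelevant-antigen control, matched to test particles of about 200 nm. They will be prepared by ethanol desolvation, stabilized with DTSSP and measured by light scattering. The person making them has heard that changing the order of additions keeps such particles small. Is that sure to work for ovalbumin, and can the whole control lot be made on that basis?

No, it is not certain. The M2e protein 4MtG forms smaller particles without DTSSP during desolvation and larger ones as that dose rises, but the trend is not established for ovalbumin. Run a pilot before committing the lot.

1. Desolvate matching ovalbumin aliquots with zero, low and high DTSSP. This reveals whether early crosslinker enlarges the particles, contrary to the expectation that it limits growth.
2. Pellet the zero-dose aliquot and sonicate it into DPBS. Stabilize it there with 5 mM DTSSP, stirring for one hour at 4 °C, then quench for 15 minutes in 30 mM Tris-HCl, pH 7.4.
3. Wash and sonicate every aliquot identically, so that their sizes are comparable.
4. Measure recovery as well as diameter, because unfixed material may dissolve. If it does, try the minimum early dose that prevents the loss.
5. Adjust pH or ovalbumin concentration if size is flat or declines with dose.
6. If late fixation gives the smallest particles, with adequate yield and a match to the test particles, use it for the control lot.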